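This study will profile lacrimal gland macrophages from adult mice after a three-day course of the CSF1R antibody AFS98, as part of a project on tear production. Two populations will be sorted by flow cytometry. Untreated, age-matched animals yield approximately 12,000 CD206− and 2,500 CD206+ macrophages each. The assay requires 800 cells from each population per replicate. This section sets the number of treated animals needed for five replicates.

We will budget for heavy loss of both populations and fix animal numbers only after counting each in a pilot. A single depletion estimate would mainly reflect the larger population, and developmental dependence on CSF1R does not establish how mature cells respond to a few days of blockade.

In the submandibular gland, both major subsets need CSF1R to develop, and AFS98 markedly depletes CD11c+CD206− cells. However, laboratories differ on CD206+ cells, which may be relatively spared with 0.75–1.4 mg total given intravenously or substantially lost with 3 mg given intraperitoneally. The reasons are untested, and neither outcome can be assumed for lacrimal tissue.

First, our untreated lacrimal sorts will serve as baselines, since they already include extraction losses.

Second, each population will receive a provisional retained fraction of 0.05, the cautious end of a 0.05–0.2 planning range. Multiplying by baseline predicts 600 CD206− and 125 CD206+ cells per mouse.

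Third, we will multiply the required 800 cells by a safety factor of 1.5, divide by each predicted yield and round up. The answers are two and ten mice. The larger sets the pool, giving a provisional total of fifty.

Fourth, a few treated and isotype mice will undergo the intended dose, route, harvest timing and gating. Each retention will be recalculated as treated divided by control cells per gland. Frequencies will not be used, because losing one population inflates the other's share. Either population may prove limiting. A hypothetical CD206+ retention of 0.6, with CD206− retention unchanged, would leave CD206− cells setting the pool at two mice and the total at ten.

Fifth, sections stained for IBA1 and CD206 will distinguish true loss from poor release during digestion. We will report selective depletion only when histology supports the counts, and only for this tissue, age and regimen.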